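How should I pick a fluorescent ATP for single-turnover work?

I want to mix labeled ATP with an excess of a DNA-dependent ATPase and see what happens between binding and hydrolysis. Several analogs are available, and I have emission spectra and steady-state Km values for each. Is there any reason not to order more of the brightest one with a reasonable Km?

Order the diphosphates first, and choose by how well your enzyme holds them. Neither brightness nor Km tells you that.

A product that leaves the site loses its fluorescence enhancement. If cleavage and release quickly follow a slow conformational change, this loss has the same time course as the change and can erase its signal. With fast binding, the slow amplitude is roughly fD × ΔFD − fT × ΔFT, where f is occupancy, ΔF is enhancement, D is the product complex and T is the initial triphosphate complex. Even a product with 50% more enhancement gives no phase at two-thirds of the initial occupancy.

For each diphosphate, plot the observed rate of binding to enzyme-DNA against concentration. The slope is kon, and an unlabeled ADP chase gives koff. You want koff/kon well below the enzyme concentration after mixing, with a tenfold margin retaining about 90%. The triphosphate must also be hydrolyzed and bind several times faster than the following step.

If the slow phase matches cleavage, their order remains open. Its persistence with similarly labeled ATPγS, under conditions of negligible hydrolysis, supports a change before cleavage.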